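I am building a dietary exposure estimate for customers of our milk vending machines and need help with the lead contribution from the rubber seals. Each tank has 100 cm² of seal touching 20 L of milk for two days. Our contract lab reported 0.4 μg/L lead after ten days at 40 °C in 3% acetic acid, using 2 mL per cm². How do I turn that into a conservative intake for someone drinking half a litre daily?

Get the seals tested in 50% ethanol as well, and build the estimate on the higher lead result. Your acid figure cannot be assumed conservative for milk. Depending on the formulation, the ethanol used to simulate dairy foods may release less lead or upwards of a hundred times more, and any underestimate carries straight into your intake.

Have fresh replicates run in both liquids at the same ratio, temperature and duration as before, each with its own blanks. Do not shorten the soak, because one day can miss release that appears by ten.

Call the higher concentration C, in μg/L. Your tank has 0.005 cm² per mL against 0.5 in the test, so the estimated milk concentration is C × 0.01. Multiplying by 0.5 L gives a daily intake of C × 0.005 μg. If you add nickel or zinc, choose the higher liquid afresh for each.

Label the answer as simulant-based, since agreement with real milk is not established. If it would prompt replacing seals, measure exposed milk against unexposed milk first.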